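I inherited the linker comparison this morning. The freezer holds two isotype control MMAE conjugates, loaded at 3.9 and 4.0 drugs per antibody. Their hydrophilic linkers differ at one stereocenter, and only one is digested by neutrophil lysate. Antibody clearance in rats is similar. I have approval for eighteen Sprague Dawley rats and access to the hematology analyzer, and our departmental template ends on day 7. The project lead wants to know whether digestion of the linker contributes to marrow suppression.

Low counts after an MMAE conjugate arise when the payload reaches dividing marrow precursors, and there seem to be two routes. Hydrophobic conjugates are taken up nonspecifically and depress counts within days. Linkers susceptible to neutrophil proteases appear to add a slower injury that accumulates over successive doses. Our template mostly sees the first route, where my pair should be alike. If I follow it, I risk reporting that cleavage is harmless simply because I stopped early.

So I need a month of housing and enough material for four injections. I will put six rats on vehicle and six on each conjugate, at 10 mg/kg intravenously on days 1, 8, 15 and 22. I won't spend any animals on an interim necropsy.

Loading and clearance already match, but I still need to check stickiness. I will label both conjugates fluorescently, leave them in plasma for 96 hours at 37 °C, and compare their high-molecular-weight fractions by size exclusion.

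Neutrophil and reticulocyte bleeds go before dosing on days 8 and 22, with a last one on day 29. The protocol will name the late contrast between conjugates as primary. That final day, I will collect sternum and femur for myeloid and erythroid grading. I will also save plasma for antibody and unconjugated MMAE, remembering that extra free drug in the cleavable group would fit the mechanism.

What might tempt me to change course? Normal counts on day 8 might, but I should simply keep dosing. A big difference that early would send me back to binding and clearance. Severe depletion with both would mean reducing the dose.

If the cleavable group falls behind late and the slides agree, I can report support for cumulative cleavage-related injury, without naming an enzyme or site. The two-route picture is still provisional, and my early and late bleeds will show whether it fits here.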